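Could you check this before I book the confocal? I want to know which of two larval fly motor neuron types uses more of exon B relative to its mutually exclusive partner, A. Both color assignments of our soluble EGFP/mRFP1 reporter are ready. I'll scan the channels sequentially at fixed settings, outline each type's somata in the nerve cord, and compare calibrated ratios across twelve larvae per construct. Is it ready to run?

Bleed-through is the usual concern, but sequential scanning of these well-separated colors keeps it small.

You are letting one region speak for a whole cell, which can mislead when a readout varies with position and the groups are sampled at different positions. With these reporters, terminals can favor the dominant exon more than somata do, for reasons unknown. Setting one type's terminals against another's somata could therefore create a false difference.

That requires two compartments in the comparison, however, and all your outlines are around somata. Soluble reporters needn't read the same throughout a neuron for this like-with-like comparison to hold. Go ahead as planned. For each type, take the square root of the product of red/green with B red and green/red with B green, and compare those somatic B:A ratios, with larvae as replicates.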